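**Class notes: deciding when to stop**

A process that is merely slow looks just like one that will never happen, until you have watched for long enough.

Leaves of *Nicotiana benthamiana* can be given genes for making the plastic PHB in their cytosol. Fluorescent reporters peak after three to five days, but a harvest then can show no polymer, probably because it accumulates gradually. With a second gene delivery and a day-thirteen harvest, it is measurable.

Fruit fly neurons fired by light or heat switch on activity genes within an hour. Dissected brains bathed in potassium chloride look nearly unresponsive on that schedule, yet respond clearly by ninety minutes. Nobody knows why they lag.

In each, a clock taken from something faster hides a real capacity.

**Exercise**

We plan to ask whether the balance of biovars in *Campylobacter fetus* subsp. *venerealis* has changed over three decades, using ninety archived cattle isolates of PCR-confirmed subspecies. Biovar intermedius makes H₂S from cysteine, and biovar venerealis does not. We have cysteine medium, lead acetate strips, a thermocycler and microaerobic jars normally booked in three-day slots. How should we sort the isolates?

**Solution**

One category is defined by an absent product, so it will absorb any producer that hasn't made enough when observation ends. H₂S stands in for the polymer or the transcripts, and the three-day booking for the premature harvest. Stopping there would inflate biovar venerealis and could distort the historical trend. Unlike the leaves, these cultures need no second treatment, and their timing has to be learned from the assay itself.

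At the standard 72 hours, about a fifth of intermedius isolates remain negative, so that result cannot assign a biovar. Book the jars for five days at 37 °C, sealed, with uninoculated medium and known strains of both biovars. Read at 72 hours and five days, accepting blackening at either as intermedius. The extra days catch most slow producers but not all, so finish by typing the negatives with L-cysteine transporter PCR, in which intermedius gives 714 bp and venerealis 310 bp.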